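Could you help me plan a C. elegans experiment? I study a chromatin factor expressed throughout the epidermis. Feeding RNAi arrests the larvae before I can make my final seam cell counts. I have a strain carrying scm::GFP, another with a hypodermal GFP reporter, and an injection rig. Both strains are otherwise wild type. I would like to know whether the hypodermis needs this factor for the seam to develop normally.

Express a hairpin from dpy-7syn1 in the strains you already have. Although worm RNAi is systemic, this design can strongly silence the hypodermis without visibly affecting the seam, so you need not begin with a transport mutant. Avoid native dpy-7, whose weak activity in dividing seam cells could confuse your answer.

1. Assemble dpy-7syn1, an outron, a few hundred base pairs of sense exon, an intron spacer, the antisense copy and the p10 3′UTR.
2. Target GFP first, marking carriers with a red co-marker.
3. Set each tissue's exposure on non-carrier siblings and keep it for carriers.
4. Score each animal's signal as absent, reduced or unchanged. Expect a dim hypodermis and a bright seam.
5. Target your factor, then compare seam counts and growth between carriers and non-carriers.

The evidence for seam sparing is limited and qualitative, and results on spread are mixed across labs, so check the reporters at your own stage and array dose. If the seam dims, retest in a sid-1 mutant. Recovery indicates transport, while continued silencing suggests promoter leakage.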